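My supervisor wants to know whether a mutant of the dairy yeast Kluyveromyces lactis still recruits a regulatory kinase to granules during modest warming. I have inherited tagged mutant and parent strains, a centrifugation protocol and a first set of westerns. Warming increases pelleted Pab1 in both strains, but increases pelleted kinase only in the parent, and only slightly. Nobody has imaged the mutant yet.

The natural first move is to normalize the kinase to pelleted Pab1 and declare a recruitment defect. But Pab1 can remain in granules that shed other proteins during lysis, particularly after mild stress. A mutant that recruits the kinase normally and grips it less tightly could give me exactly these blots.

To separate those possibilities, I'll halve warmed and unwarmed cultures of both strains when the treatment stops, saving a fixed aliquot for microscopy. I'll process one half natively and crosslink the other while the cells are intact (1% formaldehyde, one hour on ice, then 0.1 M glycine). After washing and cold lysis come ten minutes at 2,000 × g to clear and ten at 10,000 × g to pellet. The fractions need 20 minutes at 95°C in sample buffer.

Foci plus a pellet-to-supernatant ratio above the fixed unwarmed mutant's would point to reduced stability, provided pyruvate kinase stays soluble. Finding neither would support reduced recruitment. This approach has had little testing, so the parent must show that it works in my hands.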